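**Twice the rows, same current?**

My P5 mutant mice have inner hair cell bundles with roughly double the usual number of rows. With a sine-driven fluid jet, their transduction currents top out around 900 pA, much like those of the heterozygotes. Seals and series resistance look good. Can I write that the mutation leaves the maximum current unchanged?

**Best answer**

Writing "unchanged" could bury a real increase, because such bundles can plateau with channels still unrecruited. Blasting harder risks splitting the rows first.

Stay at an amplitude that keeps the bundle together. Give one burst, a sustained step toward the tallest row, then the same burst again. Gently increase the step until the second response stops rising. In both genotypes, divide the second peak-to-peak current by the first. Anything reproducibly above one suggests overlooked current, so compare the largest repeatable responses. Support is still sparse, so confirm that the gain requires the step.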